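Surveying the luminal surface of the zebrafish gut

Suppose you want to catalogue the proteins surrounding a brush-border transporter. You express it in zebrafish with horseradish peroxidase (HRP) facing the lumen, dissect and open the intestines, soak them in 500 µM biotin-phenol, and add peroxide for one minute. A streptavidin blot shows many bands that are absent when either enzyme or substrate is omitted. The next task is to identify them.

A list made now could report basement membrane proteins as the transporter's neighbours. At this dose, matrix micrometres away can take most of the label, probably because surplus radicals escape saturated local targets. Blank controls cannot reveal this, since distant labelling also needs enzyme and substrate.

First stain transporter and biotin through the whole gut wall. Lower the substrate stepwise towards 10 µM, or quench at 15 seconds, until their peaks coincide. These values come from limited work in flies, so let your images decide. Titrate afresh for every compartment and preparation.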